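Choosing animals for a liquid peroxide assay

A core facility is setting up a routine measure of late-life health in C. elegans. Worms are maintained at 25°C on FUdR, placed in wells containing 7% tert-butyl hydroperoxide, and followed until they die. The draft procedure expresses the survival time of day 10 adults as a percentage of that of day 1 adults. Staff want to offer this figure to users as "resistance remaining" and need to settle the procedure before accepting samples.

The choice of day 10 as the old group deserves attention. Under these conditions, peroxide resistance can keep rising until about that age. The proposed score could divide peak performance by an early low value, exceed 100%, and say nothing about decline. The rise can reflect real defenses, since it persists when feeding is impaired and depends on SKN-1 and autophagy. Laboratories do not all find the same trajectory, however, so the facility must pilot its own.

First, predict each assay separately. Resistance to 42°C in liquid can climb until about day 6. Acute juglone resistance can peak near day 3, with day 1 below even day 12. At 37°C on plates, early adults should outlast old ones.

Second, and most importantly, locate the peak. Sample days 1, 3, 5, 8 and 12, adding day 10 and later ages for this assay. Record hours since the final molt. For ages beyond the peak, calculate:

Resistance remaining = 100 × median survival at that age ÷ median survival at the peak age.

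Third, stagger the cultures so that all ages receive the same fresh solution together. Use at least three biological replicates of twenty worms per age. Score hourly, or more often if the pilot shows rapid killing.

Fourth, control internal hatching with 25 µM FUdR from adulthood, and repeat the early comparisons without it. This matters particularly for heat controls, in which FUdR can improve survival or mask an early decline.

Fifth, compare the age ranking with those from 2–4 mM paraquat, scored daily, and heat, which needs no uptake. Chemical survival reflects both the dose entering the animal and its defenses, so pumping rates and dye permeability are useful supporting measurements. Repeat unexpected rankings before proposing a cause, and report a pattern found with only one stressor as specific to that assay.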